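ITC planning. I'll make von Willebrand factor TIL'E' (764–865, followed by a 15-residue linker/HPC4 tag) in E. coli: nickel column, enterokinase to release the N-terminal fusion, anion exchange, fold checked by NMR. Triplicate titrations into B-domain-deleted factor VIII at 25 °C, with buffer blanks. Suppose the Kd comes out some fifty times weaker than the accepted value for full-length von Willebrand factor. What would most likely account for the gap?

ITC measures the heat of binding in solution, so the fitted Kd reflects only the contacts that the construct can make. Full-length von Willebrand factor binds factor VIII through its D'D3 region, with a Kd of roughly 0.2–0.5 nM. TIL'E' is just the D' portion. It carries the main site for the acidic a3 region and part of the contact with the light chain, but lacks the additional surface supplied by D3.

A fiftyfold weaker Kd would be roughly 10–25 nM. With a few micromolar factor VIII in the cell, that gives a c value in the hundreds, which is steep but fittable. The gap corresponds to about 2.3 kcal/mol at 25 °C, a modest loss for removing a secondary interface.

Could the preparation be responsible? Misfolding is the natural worry for a disulfide-rich protein from E. coli, but the NMR check would expose substantial misfolding. A smaller inactive fraction would shift the apparent stoichiometry and alter Kd only in proportion, nowhere near fiftyfold. Enterokinase leaves the native Ser764 terminus needed for binding, and the linker and tag sit at the opposite end, away from the main TIL' site. Differences in buffer and method from the reference measurements could contribute a few-fold.

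The most likely explanation is the missing D3 assembly. TIL'E' supplies most of the binding energy, and D3's extra contacts tighten the interaction to the subnanomolar value of the intact protein.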